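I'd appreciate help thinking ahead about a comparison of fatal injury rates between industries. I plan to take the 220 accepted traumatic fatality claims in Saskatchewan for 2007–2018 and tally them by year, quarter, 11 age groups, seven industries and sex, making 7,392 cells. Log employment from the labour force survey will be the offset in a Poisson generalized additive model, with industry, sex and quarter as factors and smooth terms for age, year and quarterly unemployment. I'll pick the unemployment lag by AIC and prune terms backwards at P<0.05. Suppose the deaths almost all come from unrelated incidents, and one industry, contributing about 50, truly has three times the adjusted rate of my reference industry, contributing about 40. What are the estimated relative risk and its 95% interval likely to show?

If I imagine this estimate turning out wrong despite clean diagnostics, I look first at the offset. Accepted claims come from insured workers, whereas the labour force survey also counts uninsured and self-employed people. The industry coefficient would absorb any mismatch without leaving a trace in the residuals. Coverage of 80% in one industry and 95% in the reference would turn 3 into about 2.5, but erasing the effect would take a threefold coverage difference. That is plausible for agriculture, where much work falls outside compulsory coverage, but unlikely between two routinely insured industries.

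Next I wonder about the empty cells, since at least 97% will contain no deaths. A Poisson model expects that when the mean is about 0.03, and the information on industry comes mainly from the totals of 50 and 40, however finely I divide them. Sparsity makes residual deviance a poor guide to fit, but does little harm to this contrast. With unrelated incidents, I also expect little extra variance from clustering.

Could choosing the lag and pruning terms make the interval too narrow? That matters for the unemployment effect itself. To shift the industry ratio appreciably, though, a term must be strongly associated with industry, and both industries experience the same provincial unemployment. Age and sex could differ substantially between them, so I would keep those regardless of their P values.

That leaves ordinary counting error. The standard error of the log ratio is roughly √(1/50 + 1/40), or 0.21, giving a factor of about 1.5 either way. I expect a relative risk near 3 with a 95% interval of roughly 2.0 to 4.5, slightly wider after adjustment. Your particular estimate could easily be 2.4 or 3.7, but its interval should almost certainly exclude 1.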